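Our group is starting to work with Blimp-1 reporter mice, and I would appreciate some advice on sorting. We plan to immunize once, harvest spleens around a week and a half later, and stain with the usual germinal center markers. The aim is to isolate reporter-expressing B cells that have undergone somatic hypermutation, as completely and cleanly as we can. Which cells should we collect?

Most people would take reporter-positive cells from the GL7-high germinal center gate. That misses mutated cells, since GL7 apparently declines as Blimp-1 climbs. Dropping GL7 altogether brings in mostly unmutated cells.

Instead, start with B220-positive, IgD-low, CD95-positive cells and examine GL7 and reporter brightness together. If a cell has GL7, accept either dim or bright reporter signal. If it has little or none, demand a bright signal, because the dim ones are mostly germline. This rule has had little testing, so verify it by sequencing some accepted and some rejected cells.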